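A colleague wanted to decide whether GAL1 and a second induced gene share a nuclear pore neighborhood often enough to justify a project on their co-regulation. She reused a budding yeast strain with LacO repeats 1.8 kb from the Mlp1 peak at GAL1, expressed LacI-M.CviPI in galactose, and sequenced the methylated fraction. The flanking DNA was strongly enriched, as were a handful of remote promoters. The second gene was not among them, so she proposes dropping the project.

The decision rests on an absence that this strain is poorly suited to establish. Repeats so near a pore attachment point tend to report only the closest partners. Moving them out to 6–9 kb can lengthen the list several times over, sometimes beyond tenfold, presumably because a longer stretch of chromatin lets the enzyme roam. Enrichment of the flanks shows that the enzyme works, but says little about its reach.

I recommend postponing the decision and reinserting the repeats 7–9 kb from the attachment point, with no other Mlp1 peak closer in galactose. That range is a practical guide and has not been shown to be optimal. She should repeat the same induction alongside cells with enzyme but no repeats, then examine the second gene's nucleosome-depleted region. A log2 enrichment above 0.7 with adjusted P below 0.05 would qualify as a contact, to be confirmed by targeted 3C.

If the new strain recovers her existing partners and many more, yet still misses this gene, she will have much firmer grounds for stopping.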